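For about six hours after live yeast land on cultured gut cells, electrical resistance across the layer rises, even if its junctions are loosening. The settled yeast may add resistance themselves. What I take from this reading is that an agent's presence can prop up a signal while the process supposedly being measured declines.

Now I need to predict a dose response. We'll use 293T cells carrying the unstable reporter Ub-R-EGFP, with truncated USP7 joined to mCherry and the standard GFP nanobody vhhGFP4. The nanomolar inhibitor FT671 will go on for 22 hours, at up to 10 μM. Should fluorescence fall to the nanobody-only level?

I too have material sitting on the thing I measure, and missing from my control. Bound USP7 is my yeast, and catalysis my junctions. Fluorescence could stay high after catalysis stops, and I'd wrongly call FT671 ineffective.

The analogy can't give the size, but for this construct it's known: dead USP7 stabilizes the reporter almost fully, perhaps by shielding it. I expect barely any fall.

The yeast problem calls for another readout, whereas I can keep mine by weakening the tether. I'll put R35Q into vhhGFP4 and compare active, dead and no enzyme at equal mCherry. With rescue dependent on catalysis again, FT671 should lower EGFP at nanomolar doses.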